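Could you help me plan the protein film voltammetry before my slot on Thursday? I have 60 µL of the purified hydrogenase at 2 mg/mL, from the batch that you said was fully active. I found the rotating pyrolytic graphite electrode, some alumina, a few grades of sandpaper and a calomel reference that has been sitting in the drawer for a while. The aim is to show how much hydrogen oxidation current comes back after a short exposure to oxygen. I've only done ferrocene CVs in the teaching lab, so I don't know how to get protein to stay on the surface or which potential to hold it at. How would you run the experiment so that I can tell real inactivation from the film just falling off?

Compare oxygen-treated films with controls given oxygen-free buffer, since inactivation is abrupt while film loss is a steady drift.

1. Before Thursday, check the calomel against a trusted reference (saturated calomel is +241 mV versus SHE) and aliquot the enzyme.
2. Abrade the graphite with P400 paper, sonicate and rinse. Apply 2 µL enzyme for five minutes, adding 0.2 mg/mL polymyxin B if it sticks poorly.
3. Use hydrogen-saturated pH 7 phosphate at 25 °C and 2,000 rpm, confirming catalysis by CV.
4. Hold at 0 V versus SHE, where graphite reduces little oxygen, and record five minutes of baseline.
5. Inject a tenth volume of air-saturated buffer and follow recovery for 15 minutes as hydrogen flushes it out.
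6. Step to minus 400 mV versus SHE for five minutes, then return.

Current regained was reversible inactivation, and any shortfall against the control suggests lasting damage. Aim for three films each.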